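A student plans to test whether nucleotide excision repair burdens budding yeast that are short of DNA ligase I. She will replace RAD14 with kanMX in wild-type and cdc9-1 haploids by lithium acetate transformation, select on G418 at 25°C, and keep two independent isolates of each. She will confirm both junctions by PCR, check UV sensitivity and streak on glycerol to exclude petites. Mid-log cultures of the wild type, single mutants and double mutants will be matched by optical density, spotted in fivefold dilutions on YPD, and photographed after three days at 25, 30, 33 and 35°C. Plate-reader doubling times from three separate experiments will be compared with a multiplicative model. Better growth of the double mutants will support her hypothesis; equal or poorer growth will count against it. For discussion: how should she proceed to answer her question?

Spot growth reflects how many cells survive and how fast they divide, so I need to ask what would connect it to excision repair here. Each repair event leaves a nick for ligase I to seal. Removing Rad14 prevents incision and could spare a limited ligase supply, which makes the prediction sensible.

Reading better growth that way assumes that the double mutants have as little ligase as their parent. This seems safe because they inherit the same allele, are selected at a permissive temperature and come as two independent isolates. Yet the same allele need not mean the same amount of protein. The cdc9-1 product is unstable, so anything that stabilises it would improve growth. The allele also raises mutation rates, and any growth handicap at 25°C favours suppressors. Both isolates face that same pressure, so their agreement is weaker evidence than it looks.

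That establishes a possibility, and the rest comes from a small amount of experimental data rather than deduction. An apparent rescue of cdc9-1 can coincide with restored, heat-stable ligase in independently made strains, though the cause and frequency are unsettled. Her spots and doubling times could then beat the multiplicative expectation without repair being a burden at all.

I would keep the growth assays and add two checks before interpreting any rescue. She should immunoblot Cdc9 in wild type, cdc9-1 and both scored isolates after three hours at 35°C, with a loading control. She should also backcross the isolates and score fresh cdc9-1 spores with and without RAD14. Her hypothesis is supported if ligase remains depleted and better growth segregates with the deletion.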